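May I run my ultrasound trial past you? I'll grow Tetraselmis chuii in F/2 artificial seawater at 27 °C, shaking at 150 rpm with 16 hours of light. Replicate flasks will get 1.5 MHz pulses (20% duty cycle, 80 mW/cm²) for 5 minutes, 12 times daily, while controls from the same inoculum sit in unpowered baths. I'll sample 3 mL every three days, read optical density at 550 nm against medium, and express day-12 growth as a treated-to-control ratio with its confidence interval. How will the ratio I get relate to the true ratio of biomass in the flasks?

Your ratio relies on both groups giving the same optical density per unit of biomass. With one species, inoculum, medium and instrument, most of that conversion cancels, so the question is what could differ between the flasks.

Ultrasound could alter cell size, clumping or attachment to the glass, changing either the scattering or the fraction you sample. To manufacture a 20% gain, it would have to shift these by a comparable amount. Your exposure is gentle, well below the usual threshold for inertial cavitation at 1.5 MHz, and both groups are shaken continuously, so I would not expect that. Tetraselmis does settle readily, so resuspend before sampling and read promptly. Pigment differences should matter little because chlorophyll absorbs weakly at 550 nm.

The error that would not cancel is the flattening of optical density in dense suspensions, which underreads the denser culture and pulls the ratio towards one. However, standard F/2 supports fairly modest densities, and two cultures with similar readings suffer similar losses. I would expect this to trim a real difference slightly, without reversing it. Diluting any sample above roughly 0.5 in medium deals with it.

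Your ratio should therefore be a good approximation of the true biomass ratio, probably within roughly 5 to 10%, and slightly closer to one if you read dense samples undiluted. The confidence interval will capture variation between flasks but not those small biases, so a difference of only a few percent would need confirmation by salt-rinsed dry weight.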